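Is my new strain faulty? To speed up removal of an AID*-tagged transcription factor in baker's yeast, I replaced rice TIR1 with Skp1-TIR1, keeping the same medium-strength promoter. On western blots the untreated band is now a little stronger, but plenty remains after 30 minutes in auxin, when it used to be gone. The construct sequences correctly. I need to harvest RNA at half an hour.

Your strain is probably fine, but go back to plain TIR1. Although tethering Skp1 helps in fission yeast and ought to aid ligase assembly, it can weaken degradation in S. cerevisiae. Nuclear clearance may take about two hours instead of about 20 minutes. The stronger untreated band fits too, since the fusion spares the baseline while plain TIR1 can remove roughly a third. Those figures come from limited reporter evidence, so blot a short time course. Include the tagged, receptor-free strain without auxin to check that the basal loss is acceptable.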